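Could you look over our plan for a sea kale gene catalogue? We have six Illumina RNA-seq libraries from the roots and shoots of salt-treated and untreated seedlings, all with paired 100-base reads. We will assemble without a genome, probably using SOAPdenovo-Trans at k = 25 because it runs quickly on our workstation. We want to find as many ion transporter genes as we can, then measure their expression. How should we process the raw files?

Most people would begin with a gentle trim to preserve coverage. That usually gains a little completeness in Trinity or Trans-ABySS, but with your setup it could cost around half the conserved genes you would otherwise recover.

First, commit to an assembler, because the cleaning follows from it. I would default to Trinity or Trans-ABySS if you can get the computing time.

Second, put the raw files through Rcorrector. It tends to help SOAPdenovo-Trans particularly, although you still have to trim. Archive uncorrected reads for any variant work, as correction can blur gene copies in polyploid material.

Third, and most importantly, give SOAPdenovo-Trans reads processed in Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 MINLEN:30. This cuts where four bases average below Q15 and drops reads shorter than 30 bases. Nearly a quarter may go, and you should let them. With Trinity or Trans-ABySS, stay gentle unless you would trade a few genes for cleaner output.

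Fourth, try those strictly filtered reads at k = 21 and with several k-mers, and score both against Trinity. SOAPdenovo-Trans can then draw level or pull ahead in completeness, though combining k-mers sometimes hurts contiguity and accuracy.

Fifth, build one assembly from all six libraries and another by merging and clustering six individual assemblies. Merging may rescue genes but leave more redundancy, so judge by both complete and duplicated BUSCO genes.

Sixth, run your intended assembler on gently and strictly trimmed versions of the same libraries. Support for Q15 comes from limited plant data, and it may not be optimal. Examine BUSCO recovery, complete open reading frames and read mapping. Poor values throughout, particularly with elevated GC, call for an adapter check and stricter trimming before more sequencing.

Finally, count transporter expression from lightly trimmed reads. More will map, and correction matters little there.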